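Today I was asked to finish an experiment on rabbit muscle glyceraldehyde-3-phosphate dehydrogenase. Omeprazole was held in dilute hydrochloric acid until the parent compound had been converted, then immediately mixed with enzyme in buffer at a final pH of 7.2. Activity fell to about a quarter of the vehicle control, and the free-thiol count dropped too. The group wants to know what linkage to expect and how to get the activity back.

What form of the drug did the protein meet? I would worry about DTT-resistant adducts, the proposed thioethers at benzimidazole C2, if intact omeprazole had gone directly into neutral buffer. This batch was converted in hydrochloric acid first. The enzyme therefore met activated drug, even though the final mixture was near neutral, and the ordinary disulfide is the right expectation.

I'll go ahead with a routine reduction. One portion gets 5 mM DTT for 15 minutes and another gets buffer. The vehicle control gets DTT too, since this enzyme's catalytic cysteine oxidizes readily and I want a fair reference for full activity. Then I'll assay all three.

For the thiol count, I'll spin the samples, desalt away the DTT and measure protein again before adding Ellman's reagent in SDS. In our 1 cm cell, ΔA412 divided by (13,600 × monomer molarity) gives thiols per subunit.

I expect activity and thiols to rise together. I'll tell the group to plan on a mixed disulfide and use DTT to recover the enzyme.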